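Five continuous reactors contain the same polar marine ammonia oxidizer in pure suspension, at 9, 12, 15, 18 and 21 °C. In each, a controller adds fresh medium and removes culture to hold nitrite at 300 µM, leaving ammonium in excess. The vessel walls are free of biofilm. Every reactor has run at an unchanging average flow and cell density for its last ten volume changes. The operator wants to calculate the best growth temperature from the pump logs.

Ten volume changes at constant density represent 10/ln(2), or about 14, doublings at each temperature. Early rates can exaggerate the optimum when recently warmed cells have divided only a few times and have yet to slow. These populations have stayed steady well beyond the roughly seven doublings of three 20% passages, so the ordinary balance applies.

Growth adds cells at μX and outflow removes them at DX, where X is density and D is flow divided by volume. Hence dX/dt = (μ − D)X, and constant density gives μ = D. Choose the temperature with the largest D.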